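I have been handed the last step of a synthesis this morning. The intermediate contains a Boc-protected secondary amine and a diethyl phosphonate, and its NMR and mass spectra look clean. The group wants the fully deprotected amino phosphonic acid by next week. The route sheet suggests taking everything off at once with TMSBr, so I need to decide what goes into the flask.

My amine will emerge alongside two equivalents of ethyl bromide. Leaving out base won't reliably keep it protonated, and evaporation cannot reverse ethylation. I'll therefore include both 3-mercaptopropyl silica, supplying three to four equivalents of thiol as a trap, and equally many equivalents of triethylamine. With these in dry acetonitrile under nitrogen, I'll add eight equivalents of TMSBr at 0 °C, then stir at room temperature until deprotected. Precedent is narrow, so I'll try a little first, filter, hydrolyze, desalt and look for N-ethyl signals.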